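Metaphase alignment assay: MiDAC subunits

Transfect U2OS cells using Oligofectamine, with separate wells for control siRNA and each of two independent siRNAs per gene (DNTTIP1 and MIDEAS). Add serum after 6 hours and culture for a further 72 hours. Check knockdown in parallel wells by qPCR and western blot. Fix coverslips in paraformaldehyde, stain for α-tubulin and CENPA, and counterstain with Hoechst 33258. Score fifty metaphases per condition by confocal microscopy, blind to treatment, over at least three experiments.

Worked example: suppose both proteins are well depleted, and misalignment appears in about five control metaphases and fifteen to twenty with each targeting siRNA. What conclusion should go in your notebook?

Five misaligned metaphases out of fifty is 10%, against 30–40% after depletion. Over three experiments, that means roughly 15 of 150 versus 45–60 of 150, well beyond counting noise.

Off-target silencing could disturb mitosis, and any single siRNA might do so. To explain this result, however, four independent sequences against two subunits would each need to produce a similar accidental defect that the control lacks. Loss of their shared complex is much more likely.

Timing could matter if the siRNA were diluted out or the proteins persisted. The 78 hours allow roughly two to three divisions, within the usual duration of silencing, and the parallel blots show that depletion was achieved. The six serum-free hours are shared with controls and end three days before fixation.

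The notebook should record that depletion of either DNTTIP1 or MIDEAS increases metaphase chromosome misalignment about three- to fourfold in U2OS cells, supporting a requirement for MiDAC in normal chromosome alignment. The assay does not distinguish a direct mitotic role from an effect through gene expression, or delayed alignment from permanent failure.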